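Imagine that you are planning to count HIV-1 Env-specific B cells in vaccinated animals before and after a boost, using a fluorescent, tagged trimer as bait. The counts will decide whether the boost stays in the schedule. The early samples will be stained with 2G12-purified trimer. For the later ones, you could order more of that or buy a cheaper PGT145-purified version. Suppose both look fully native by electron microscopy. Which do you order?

Order the 2G12 version again, and keep it for every time point. Your count depends on which epitopes the bait presents, and the antibody used to purify an Env trimer can change binding well away from its own site. Microscopy won't warn you, because both preparations can have a perfectly native outline. Change the bait halfway, and a rise or fall in stained cells could come from either the boost or the reagent.

Could you just correct for it? No, because a direction known for one strain and pair of columns can't be assumed for yours.

If you want the cheaper bait for a later project, have one small harvest divided between the columns, with the same elution and size exclusion. Load equal amounts by tag capture, and run replicate ELISA titrations with 2G12, PGT145 and antibodies to each epitope you hope to detect. Check any difference in a second harvest and by surface plasmon resonance. Should everything match, take the saving then. For this boost decision, stay with 2G12.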